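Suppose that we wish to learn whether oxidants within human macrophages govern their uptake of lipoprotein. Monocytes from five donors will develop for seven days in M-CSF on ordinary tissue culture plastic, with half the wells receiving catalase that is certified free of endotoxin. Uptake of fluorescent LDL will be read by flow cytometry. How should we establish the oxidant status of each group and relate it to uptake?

Endotoxin in the enzyme is the customary concern with macrophages, but the certified preparation answers it. More consequential is that the intervention is long and external, while the quantity of interest is internal and made by the cells. A producer whose product is continually carried off may alter its rate of production, so the surroundings become an unreliable guide to its contents.

Were we to assay only the medium, we would label the catalase group "low oxidant". If those macrophages had actually raised their internal oxidants, the relationship with LDL uptake would be reported backwards.

This can happen when monocytes become dendritic cells: prolonged catalase lowers peroxide outside but increases both the intracellular oxidant signal and LDL uptake, probably because oxidant generation rises. Whether macrophages do likewise has to be tested. We therefore pair an Amplex UltraRed and peroxidase assay of the supernatant with CellROX staining of the same wells, on days one and seven. We also culture both groups with vehicle or MitoQ, a mitochondrial antioxidant, starting near 20 nM and adjusting until it lowers the signal without killing cells. If it undoes catalase's effect on uptake, increased oxidants are implicated, whereas reproducing or strengthening the effect points to their loss.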